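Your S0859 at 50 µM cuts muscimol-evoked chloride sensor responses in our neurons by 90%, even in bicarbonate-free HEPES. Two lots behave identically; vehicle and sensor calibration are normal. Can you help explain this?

The likeliest cause is off-target inhibition of GABA-A responses. At 50 µM, S0859 can all but abolish them in cultured neurons within minutes, apparently postsynaptically, though the mechanism is unsettled. A 90% loss in HEPES is hard to attribute to sodium bicarbonate cotransport, and matching lots argue against a bad batch. S0859 also inhibits monocarboxylate transporters.

The next possibility is a loss of chloride driving force. If the compound alters KCC2, NKCC1 or membrane potential so that chloride sits near equilibrium, open receptors will move very little of it. Check your existing traces for a baseline shift before muscimol. Third, many chloride sensors are pH sensitive, and S0859 could acidify the cells or interfere optically. A normal calibration only excludes optical interference if the drug was present, and ionophores would hide a pH effect.

The quickest way to separate these is whole-cell voltage clamp in HEPES with TTX, with pipette chloride fixed and pH well buffered. Apply brief muscimol puffs at several voltages before, during and after S0859, allowing at least five minutes in drug. Slope conductance falling beyond vehicle rundown, with an unchanged reversal potential, points to receptor inhibition. If conductance is intact, use gramicidin recordings to compare E_GABA with resting potential. If those are also unchanged, measure pH with BCECF in sister cultures and repeat the calibration with drug present. Acidification alone wouldn't exclude receptor block, since both can occur together.

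Without a rig, try evoking chloride flux with glycine, provided your neurons express its receptors. A preserved response would point to GABA-A receptors specifically.

To test the transporter with this readout, knock down the candidate and confirm slower pH recovery. Avoid substituting DIDS, which also disturbs chloride handling. If you need S0859, compare 3, 10, 30 and 50 µM in both buffers, though there may be no window that blocks transport while sparing the response. I wouldn't interpret the suppression as evidence for bicarbonate transport unless a manipulation that preserves GABA-A conductance reproduces it.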